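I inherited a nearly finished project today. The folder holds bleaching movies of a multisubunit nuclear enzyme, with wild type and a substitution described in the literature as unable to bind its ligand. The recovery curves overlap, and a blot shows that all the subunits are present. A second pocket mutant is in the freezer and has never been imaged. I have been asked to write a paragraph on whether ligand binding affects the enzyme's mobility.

I am tempted to write that it does not, but overlapping curves are also what I would see if our construct still bound ligand. I need a direct binding measurement and an assay of ligand-dependent activity, both against wild type. A reporter alone would be too indirect.

The freezer mutant would give me an independent test, so it gets the same assays. What if it turns out fast? Mobility depends mostly on slow cellular partners, and a complex can contain every subunit yet have lost one of those contacts. Our blot would never reveal that.

I will therefore purify all three versions through a shared, unaltered subunit and probe for endogenous partners, starting with RNA polymerase II. I want partner signal divided by recovered complex, from replicate preparations.

If both mutants are binding-dead and only one speeds up, I will suspect extra damage in that one. If a verified mutant keeps its partners and its normal speed, I can write that ligand binding probably contributes little to bulk mobility. A small active population could still differ.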